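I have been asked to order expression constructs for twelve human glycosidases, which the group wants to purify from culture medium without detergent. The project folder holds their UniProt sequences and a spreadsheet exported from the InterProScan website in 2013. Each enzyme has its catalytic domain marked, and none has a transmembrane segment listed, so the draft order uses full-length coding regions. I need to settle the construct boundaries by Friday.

Exact UniProt matches could come back from that website without transmembrane predictions around 2013, reportedly for licensing reasons, while a single changed residue brought them back. All twelve of mine are exact matches, so the spreadsheet cannot tell me they are soluble. An overlooked anchor would keep my enzyme in the cells while I harvested the medium. Before ordering, I will run TMHMM and SignalP directly on the complete sequences. Where they reveal an anchor, I will design the construct without it and make sure there is a cleavable signal peptide.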